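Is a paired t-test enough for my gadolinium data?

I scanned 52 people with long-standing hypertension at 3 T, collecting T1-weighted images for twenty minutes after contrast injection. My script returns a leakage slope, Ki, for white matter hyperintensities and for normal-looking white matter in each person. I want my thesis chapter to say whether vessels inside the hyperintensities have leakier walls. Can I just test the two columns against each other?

Best answer: That tests leakage per tissue volume, since Ki reflects both wall permeability and wall area. Export the Patlak intercept, plasma volume (vp), and compare it between tissues yourself, as its direction varies between labs.

Run `Ki ~ region + us(region | id)` in `mmrm`, then add `+ vp`. Present both contrasts with confidence intervals, plus regional vp and its coefficient.

A persisting excess points towards leakier walls without proving them. Losing it leaves the question open: lesions with sparse, widened vessels can contain plenty of plasma but little wall, so adjustment can conceal increased permeability.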